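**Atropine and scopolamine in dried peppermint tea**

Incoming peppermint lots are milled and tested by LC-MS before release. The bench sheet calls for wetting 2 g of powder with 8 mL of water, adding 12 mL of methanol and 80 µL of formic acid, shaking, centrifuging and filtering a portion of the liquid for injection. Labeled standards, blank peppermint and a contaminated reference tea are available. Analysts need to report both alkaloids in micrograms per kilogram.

The solvent here is acidified aqueous methanol, which remains a single liquid phase. Water is a concern in citrate QuEChERS, where salts split it from acetonitrile and the charged alkaloids probably stay in the discarded lower layer. This preparation has no such layer, so wet the powder and follow the bench sheet as written.

1. Weigh 2 g of well-mixed powder and add the labeled standards. Mixing matters because weed fragments are unevenly scattered, and early addition lets the standards track later handling losses.
2. Add the 8 mL of water and mix until the powder is wet. This swells the tissue and helps solvent reach its interior.
3. Promptly add the 12 mL of methanol and 80 µL of formic acid. The acid keeps the alkaloids protonated, and they dissolve well in this mixture.
4. Shake for 30 minutes, keeping the powder suspended so that all of it contacts the solvent.
5. Centrifuge at about 3,600 × g for five minutes. This settles the solids and leaves the dissolved alkaloids in one supernatant.
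6. Filter a portion to protect the column, and inject it alongside calibrants containing the same labeled standards.
7. Include an unspiked blank to reveal contamination, blanks spiked before and after extraction, and an equivalent solvent standard. Divide the raw area of the early spike by that of the late spike for absolute recovery. Divide the late spike's area by the solvent standard's to assess suppression, which any herbal extract can cause.
8. Run the reference tea with the batch, since it tests release from plant material in a way that spikes cannot.
9. Read the concentration from the calibration curve. Multiply nanograms per milliliter by the nominal 20 mL and divide by 2 g to obtain micrograms per kilogram. Report the lots once the controls meet the laboratory's usual acceptance limits.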